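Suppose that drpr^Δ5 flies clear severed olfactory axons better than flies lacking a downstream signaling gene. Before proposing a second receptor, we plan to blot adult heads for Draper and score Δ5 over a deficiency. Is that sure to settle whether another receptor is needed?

No. A phenotype reflects whatever activity an allele leaves. Δ5 removes the promoter but spares the coding sequence, so protein remains possible. Indeed, adult heads give bands matching short Draper isoforms despite blank brain staining, though their identity and activity are unproven.

A deficiency replaces one mutant copy with nothing, which should reduce any remaining activity. Worse clearance therefore suggests residual function, while unchanged clearance cannot exclude it.

Run both tests, including homozygotes and wild type. If clearance worsens, delete the coding region, verify protein loss, and score that null before proposing another receptor.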